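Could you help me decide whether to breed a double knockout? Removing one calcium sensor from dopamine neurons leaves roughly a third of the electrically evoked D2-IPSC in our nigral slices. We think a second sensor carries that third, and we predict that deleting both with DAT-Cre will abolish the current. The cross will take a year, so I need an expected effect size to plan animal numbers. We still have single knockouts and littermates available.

First find out how much of that third a second deletion could remove. Your electrode also excites norepinephrine axons, which activate D2 receptors and escape DAT-Cre. Although minor in controls, they may supply around half of your residual. You could therefore underpower the experiment, then mistake their current for evidence of a third sensor.

Record from your existing knockouts and littermates, one cell per slice, stimulating once a minute. Average three peaks at baseline, and three after about eight minutes in 1 µM UK14,304, an α2 agonist that inhibits those axons. Follow with 1 µM idazoxan for about eight minutes, looking for recovery to exclude rundown.

Using mouse averages, calculate 100 × knockout amplitude in UK14,304 / control amplitude in UK14,304. Base your animal numbers on the size and variability of the knockout's resistant current, which is roughly the most a second deletion could take away.

If that current is near noise, the cross has little to reveal. If it is substantial, check for leftover first sensor before breeding, and record the double knockouts with the same drugs.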